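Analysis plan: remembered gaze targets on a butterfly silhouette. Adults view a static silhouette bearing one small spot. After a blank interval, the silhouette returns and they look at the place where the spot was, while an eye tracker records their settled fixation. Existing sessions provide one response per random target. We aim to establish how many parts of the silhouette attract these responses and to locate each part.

Rationale. The primary outcome will be the full density obtained by serial reproduction. Fitting one prototype per wing would settle the count in advance, merge neighboring regions and reduce a band along a wing margin to a point. Relocating the four prototypes to the wing tips would retain that assumption. Any such fit will be labeled as having an imposed, possibly low, count.

Collection. We will begin 500 chains at uniformly random coordinates. Each trial will comprise one second of viewing, a one-second delay and a response on the randomly displaced silhouette. The fixation, in image coordinates, will become the target for a participant who has not contributed to that chain. Shared tracker error would accumulate along with memory bias, so calibration will be checked against visible targets.

Stopping. After 20 iterations, we will compare differences between late iterations with the variation from resampling chains, and extend collection if systematic change remains.

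Estimation. Endpoints will be smoothed with Gaussian kernels of about 0.025 of image size, guided by within-chain standard deviations. We will describe every region's location, strength and elongation, anticipating graded concentrations near margins and tips. A peak will count only if it appears in both random halves of the chains and under narrower and wider kernels.

Controls. Random filler trials will test for carryover, and chains run within individuals will test whether priors are shared. Because low noise alone can gather responses, we will compare the directional agreement of neighboring errors with shuffled data. Same-or-shifted judgments across a grid will measure precision separately.

Reporting. Counts will be accompanied by exposure, contrast and kernel width, since brief viewing and heavy smoothing can each simplify a map. Conclusions will concern group memory for single spots over seconds. These settings are borrowed from manual responses, so we will check their transfer to gaze with parallel mouse chains.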